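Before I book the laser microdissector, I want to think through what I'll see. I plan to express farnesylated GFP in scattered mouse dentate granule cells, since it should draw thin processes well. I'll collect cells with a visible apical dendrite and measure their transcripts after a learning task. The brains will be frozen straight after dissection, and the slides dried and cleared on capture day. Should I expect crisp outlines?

The usual way to predict this is to look at fixed sections, but they can show a beautiful label that won't survive preparation for capture. In fresh-frozen mouse brain that is air-dried and put through ethanol and xylene, farnesylated GFP becomes undetectable, just as soluble GFP does. Its lipid anchor isn't enough, so I should expect no usable outlines.

Direct fusion to a multipass protein, as in eNpHR3.0-YFP or ChR2-YFP, does keep granule cell somata and dendrites visible. Optimized cold handling is worth piloting for cell bodies alone, but I need that apical dendrite.

I'll aim to label roughly one granule cell in ten and mount 10–12 µm sections on glass. Just before collecting, I'll dry them for five minutes, dip them for 30 seconds each in 75%, 95% and 100% ethanol, and clear them for a minute in xylene. A functional pump could affect transcripts, so trained and control mice will carry the same construct. I'll order eNpHR3.0-YFP and use my first booking to inspect a fully processed pilot slide.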